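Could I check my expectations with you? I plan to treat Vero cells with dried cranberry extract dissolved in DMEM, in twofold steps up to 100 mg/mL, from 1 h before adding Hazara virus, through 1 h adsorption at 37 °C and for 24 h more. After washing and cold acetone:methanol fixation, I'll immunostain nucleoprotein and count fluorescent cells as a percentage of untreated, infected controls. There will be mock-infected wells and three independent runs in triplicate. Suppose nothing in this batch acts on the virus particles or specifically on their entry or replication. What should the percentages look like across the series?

The first thing I would consider is what 100 mg/mL means for the cells. It is a 10% solution of material usually rich in organic acids, sugars and polyphenols, and they will sit in it for about 26 hours. If even half the mass consists of molecules the size of glucose, it adds roughly 280 mOsm/kg, nearly doubling the medium's osmolality. The acids could also overwhelm DMEM's bicarbonate, with the red pigment hiding the indicator change, while tannins bind membrane and medium proteins.

Now imagine that you obtain a clean, reproducible inhibition curve from an extract with no specific activity. Damaged cells make little nucleoprotein, and dead ones wash away before fixation, so both lower your count. Untreated infected wells would still look healthy, and mock-infected wells would be negative whether their cells were alive or dead. Nothing in the readout distinguishes fewer infections from fewer competent cells. Losing half the monolayer would alone mimic 50% inhibition, and at your top doses I would expect considerably worse. Neutralising the extract would deal with the acidity but leave the other stresses.

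I would therefore expect values near 100% only if the series extends low enough to be harmless, followed by a dose-dependent fall, probably to near zero at 100 mg/mL. The threshold depends on the batch, but as a rough guess it could lie between a few tenths of a milligram and a few milligrams per millilitre. Before infecting, check pH and osmolality and expose uninfected cells to the same series for 26 hours. Use nuclear counts and an ATP assay after washing, since polyphenols can reduce tetrazolium dyes directly. Then count infected cells as a fraction of total nuclei, and interpret only doses that preserve about 90% viability or more. Within that range, the curve should stay close to 100%.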